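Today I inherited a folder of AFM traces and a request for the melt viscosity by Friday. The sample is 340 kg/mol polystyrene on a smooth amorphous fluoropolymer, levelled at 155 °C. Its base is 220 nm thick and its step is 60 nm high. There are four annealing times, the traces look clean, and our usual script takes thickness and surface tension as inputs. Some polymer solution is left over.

A levelling profile records total flow, so sliding at the substrate can pass for low viscosity. Our script assumes no sliding. Even with slip suppressed by slow flow, polystyrene above roughly 100 kg/mol keeps a slip length b of 300–350 nm on this coating. I cannot borrow the short-chain figure of tens of nanometres, since the plateau scales as monomer size times monomers between entanglements. With mean thickness h₀ = 250 nm, I should multiply the script's viscosity by 1 + 3b/h₀, about five. I will confirm that by annealing an identical film on bare silicon.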